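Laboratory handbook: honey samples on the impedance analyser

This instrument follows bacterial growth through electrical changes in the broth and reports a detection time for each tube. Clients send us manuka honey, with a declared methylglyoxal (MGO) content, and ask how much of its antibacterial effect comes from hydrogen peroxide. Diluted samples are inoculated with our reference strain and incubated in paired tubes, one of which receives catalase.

1. Also run MGO-matched artificial honey, identically diluted, with and without catalase. The enzyme can weaken MGO too, making peroxide look more important.
2. Monitor for 24 hours, because sub-inhibitory manuka mainly postpones growth. Calculate delays against broth with the same catalase treatment, omitting undetected tubes.
3. Find how much delay catalase removes from the sample (P) and the artificial honey (R). Only P exceeding R beyond replicate error supports peroxide activity.
4. Report roughly (P − R)/D to P/D, where D is the sample's delay without catalase. Check by assaying peroxide, since this range is unvalidated.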